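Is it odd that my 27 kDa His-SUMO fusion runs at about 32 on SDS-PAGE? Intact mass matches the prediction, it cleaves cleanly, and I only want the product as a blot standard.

No, that's normal. SUMO fusions commonly run several kDa above their true mass, and the matching intact mass and clean cleavage show that you have the right protein. Go ahead and use it.

For the blot, try about 1, 5 and 25 ng of cleaved product to find a good loading, then freeze single-use aliquots in sample buffer. If the His tag was only on SUMO, you'll need an antibody against the product itself.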